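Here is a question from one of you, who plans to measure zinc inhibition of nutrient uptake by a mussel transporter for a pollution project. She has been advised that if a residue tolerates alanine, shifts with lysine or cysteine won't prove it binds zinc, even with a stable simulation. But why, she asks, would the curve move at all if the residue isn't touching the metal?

Possibly because lysine's positive charge repels zinc from afar, while cysteine offers a thiol that makes a new contact. Those explanations are unsettled. What happens in cells expressing the human dopamine transporter is that both lower zinc potency severalfold at an alanine-tolerant position, probably outside the site. Assume a mussel protein could do likewise. Results differ across labs, so check any zinc-bound experimental structure for a separation of about 2–2.5 Å. Until you have that, leave the residue unassigned, question your model, and try alanine at the other candidates.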